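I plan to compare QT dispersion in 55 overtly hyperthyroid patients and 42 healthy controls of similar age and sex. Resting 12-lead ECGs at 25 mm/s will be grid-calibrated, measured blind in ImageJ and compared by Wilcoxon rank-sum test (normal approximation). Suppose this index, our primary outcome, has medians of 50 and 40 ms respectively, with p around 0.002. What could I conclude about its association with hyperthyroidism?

QT dispersion is the longest minus the shortest QT interval across the leads, so its distribution may be skewed and contain ties. That raises the question of whether the normal approximation could exaggerate significance. The approximation concerns the rank sum, however, and with 55 and 42 participants that statistic is very close to normal even for skewed data. Ties have a standard correction, and omitting it is conservative. The p-value would need to be wrong about 25-fold to reach 0.05, which is implausible here.

Measurement also deserves thought, since 10 ms is only 0.25 mm at this paper speed. Calibrated, blinded reading makes error broadly similar between groups, which tends to blur a difference. Tremor or tachycardia could obscure T-wave endings more in patients, but would have to widen the range across much of that group to explain the shift. This is unlikely with clean tracings and similar numbers of measurable leads. A faster rate shortens QT but does not automatically widen its uncorrected range.

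The result would therefore support an association between overt hyperthyroidism and greater QT dispersion, with a median 10 ms higher than in controls of similar age and sex. It should be reported with interquartile ranges, heart rates and a Hodges–Lehmann shift with its confidence interval. The finding concerns a surface ECG index at group level, and does not by itself establish causation, regional differences in repolarisation or increased arrhythmia risk.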